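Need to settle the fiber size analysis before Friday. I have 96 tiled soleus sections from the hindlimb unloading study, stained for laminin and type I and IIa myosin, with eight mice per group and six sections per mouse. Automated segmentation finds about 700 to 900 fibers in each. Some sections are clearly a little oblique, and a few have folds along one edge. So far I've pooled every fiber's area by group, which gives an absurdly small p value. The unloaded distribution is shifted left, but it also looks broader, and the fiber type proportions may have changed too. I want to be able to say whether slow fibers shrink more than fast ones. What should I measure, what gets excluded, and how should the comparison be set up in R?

Use minimum Feret diameter, which tolerates oblique cutting much better than area, and treat the mouse as the replicate. Your tiny p value comes from counting thousands of fibers as independent when you have eight animals per group.

1. Exclude blind to group. Mask folds, tears and clearly elongated regions, and remove partial or merged fibers. Check a few segmentations by eye, and avoid size cutoffs that would discard atrophied fibers.
2. Classify fibers as I, IIa, I/IIa hybrid or unstained (presumptive IIx/IIb).
3. Average log diameter for each mouse and type across its sections. For the main comparison of I and IIa, that gives 32 rows.
4. With lmerTest loaded, run `fit <- lmer(mean_log_diam ~ group * type + (1 | mouse), data = d)`. The interaction tests whether slow fibers shrink proportionally more.
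5. With emmeans, run `confint(pairs(emmeans(fit, ~ group | type), reverse = TRUE))`. With control as the first level, `100 * (exp(estimate) - 1)` gives each type's percentage change.
6. Compare type proportions and the SD of log diameter using one value per mouse and Welch tests. The broadening may simply reflect types shrinking unequally.

Plot every mouse, joining its two fiber types with a line. Because unloading can shift fibers between types, rerun the model with hybrids counted as type I and see whether the conclusion holds.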